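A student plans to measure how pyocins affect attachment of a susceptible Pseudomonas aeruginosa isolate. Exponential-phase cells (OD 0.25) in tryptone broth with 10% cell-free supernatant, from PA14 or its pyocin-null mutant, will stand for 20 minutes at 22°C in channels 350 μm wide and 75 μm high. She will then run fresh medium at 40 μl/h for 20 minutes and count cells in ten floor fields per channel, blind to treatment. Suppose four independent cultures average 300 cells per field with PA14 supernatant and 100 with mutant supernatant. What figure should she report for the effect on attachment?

If the ratio of 300 to 100 turned out to mislead, where would I look? The mutant supernatant controls for other secreted material, but it cannot tell me whether a cell on the floor is actually attached. Pyocin-damaged cells could stop swimming and sink. At a rough settling speed of 0.05 to 0.1 μm/s, they would fall 60 to 120 μm in 20 minutes, so many could reach the floor. To explain the result, though, about 200 extra loose cells per field would have to remain after the rinse.

So I need to size that rinse. A flow of 40 μl/h through this cross-section gives a mean speed of about 0.4 mm/s and a wall shear rate of roughly 35 per second. That is gentle on an anchored cell, but a loose cell just above the floor would move at roughly 10 to 30 μm/s, crossing a field in seconds to tens of seconds. The drag, a few tenths of a piconewton, is hundreds of times its submerged weight. The rinse also delivers about 13 μl to a channel holding about 0.26 μl per centimetre. Cells that had merely settled should be carried off, and those staying put are adhering.

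Could sinking still inflate the count by giving cells more chances to stick? Swimming cells already cross a 75 μm gap in seconds and meet the floor repeatedly, so slow settling adds little to delivery. Some damaged cells may stick, but they would then be attached, and the count makes no claim about their viability or mechanism.

I would have her report a threefold increase in attachment with PA14 supernatant relative to pyocin-null supernatant, or 200% more, with uncertainty calculated across the four cultures. She should define this as cells retained on the floor after the stated rinse, 300 versus 100 per field.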